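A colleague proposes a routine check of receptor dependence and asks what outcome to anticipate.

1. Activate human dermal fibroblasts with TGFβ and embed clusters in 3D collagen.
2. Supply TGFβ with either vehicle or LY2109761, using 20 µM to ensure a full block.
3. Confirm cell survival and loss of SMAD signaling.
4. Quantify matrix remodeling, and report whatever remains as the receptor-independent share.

Expect both checks in step 3 to pass and substantial remodeling to remain. Step 4 would then mislabel it. At the proposed concentration, LY2109761 makes these clusters remodel through MEK–ERK, and it does so even when no TGFβ is supplied. The extra drug defeats its purpose: suppression is present at 2 µM and is lost above roughly 10 µM, a boundary too loose to use as a safe limit.

The main revision is to choose the concentration by its effect on remodeling. Replace step 2 with a threefold series running from 20 µM to less than 1 µM, applied 90 minutes before TGFβ and read after 72 hours. Add wells with inhibitor alone, particularly at the highest concentration, and hold DMSO constant at no more than 0.2%.

Do not pool the treated wells, since that would hide the rebound. Any excess over vehicle with inhibitor alone is stimulation by the drug. Should every concentration fail, recheck SMAD blockade and expand the series. Rewrite step 4 to report suppression at 2 µM relative to vehicle.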